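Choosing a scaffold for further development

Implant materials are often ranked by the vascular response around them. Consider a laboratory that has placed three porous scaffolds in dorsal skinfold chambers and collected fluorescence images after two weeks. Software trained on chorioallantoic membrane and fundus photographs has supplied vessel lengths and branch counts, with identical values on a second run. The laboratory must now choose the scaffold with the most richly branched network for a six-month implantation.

The ranking depends above all on how the software handled the thickest vessels. Outside its training material, it may represent one wide vessel as many small connected ones and place several markers on a single fork. Counts can then reach about ten times a manual count, although total length agrees and the overlay looks good. A scaffold that merely dilates vessels could win. Identical reruns show only that the software is deterministic.

Before ranking, decide whether capillaries count, and apply that definition to both manual and automated measurements. Choose pilot images covering all three scaffolds and the full range of widths. Outline regions containing the widest vessels, with a fine-vessel region for contrast. A single rater should record junctions and lengths before viewing any overlay.

Next, enlarge the overlay along every wide vessel. A correct trace has one centerline, with junctions only where branches leave. Loops, parallel lines and cross-links inside the lumen are errors. Check true forks for repeated markers, then search for traced artifacts and lastly for missed branches. Record these four kinds of error separately.

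For each region, divide the automated value by the manual value. Also draw Bland-Altman plots of manual minus automated against their mean, one for branches and one for length. A falling trend indicates an excess that grows with the count and cannot be removed by subtracting a constant.

The ranking may stand if the ratio is stable across scaffolds. Where false junctions are frequent or vary by scaffold, base the choice on manual counts (about twelve minutes per image), a retrained model, or validated lengths. Merging markers or filtering junctions is unproven and requires testing on fresh images.

The tenfold figure rests on limited evidence and may partly reflect people omitting capillaries. It is no correction factor, and each new image type needs its own check.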